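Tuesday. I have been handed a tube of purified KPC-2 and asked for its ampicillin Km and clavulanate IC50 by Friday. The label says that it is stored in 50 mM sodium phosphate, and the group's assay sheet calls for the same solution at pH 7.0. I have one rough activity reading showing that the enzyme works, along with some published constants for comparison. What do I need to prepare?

I should run both assays in 10 mM HEPES with 150 mM NaCl and 0.1 mg/mL BSA, at pH 7.0. Following the sheet would mean adding a competitive inhibitor to every cuvette, since phosphate has a Ki of roughly 7 mM against KPC-2. At seven times that concentration, both my numbers could be several times too large, and nothing in the residuals would warn me.

The storage solution matters as well. A hundredfold dilution leaves 0.5 mM phosphate, right at the limit, so I will dilute at least two hundredfold.

The effect is best established for cephalothin, and I cannot assume its exact size for ampicillin. I will therefore record duplicate saturation curves in 10, 40 and 100 mM phosphate, and likewise in HEPES. I must match pH and use NaCl to level the ionic strength, or I could mistake a salt effect for binding. If only Km rises, that indicates competition, and Km,app = Km(1 + [buffer]/Ki) gives me Ki.

I will compare published constants only where buffer, concentration and salt match mine.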